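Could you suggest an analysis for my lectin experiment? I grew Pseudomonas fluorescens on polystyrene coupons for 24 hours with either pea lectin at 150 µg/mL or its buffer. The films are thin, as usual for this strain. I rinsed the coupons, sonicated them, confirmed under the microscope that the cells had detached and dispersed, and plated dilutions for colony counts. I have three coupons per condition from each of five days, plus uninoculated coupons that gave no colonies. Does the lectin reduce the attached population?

You can compare the treated and buffer counts in the ordinary way.

Added protein needs special care when biofilm is measured with crystal violet. Protein can produce staining on its own, sometimes more in sterile medium than in a culture, so subtracting a protein-only blank can create false inhibition. Your measurement is a colony count. No dye is involved, and lectin left on the plastic cannot form colonies, so that problem does not arise.

1. Convert each count to colony-forming units per square centimetre, using the dilution, plated volume, recovery volume and coupon area.
2. Take log10 values and average the three coupons for each condition within each day.
3. Subtract the buffer mean from the lectin mean to obtain five daily differences.
4. Run a paired t test and report the mean difference, d, with its 95% confidence interval. The ratio of treated to control counts is 10^d.

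An interval wholly below zero supports a reduction in viable attached cells. Report the uninoculated coupons as sterility checks, with nothing to subtract.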